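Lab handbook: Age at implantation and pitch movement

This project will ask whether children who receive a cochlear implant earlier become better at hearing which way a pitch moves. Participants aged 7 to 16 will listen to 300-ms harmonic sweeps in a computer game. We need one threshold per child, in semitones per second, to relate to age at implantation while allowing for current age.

1. Play a reference and two further sweeps, one reversed, and ask which is different. Avoid "up or down?", because children label shallow sweeps partly by height, even when it is randomized, and implant users often call steep falls "up". Differences in those biases could masquerade as an implantation effect.
2. Keep all three sweeps within one identical frequency range. With this format, both biases largely disappear.
3. Use 300-ms gaps. Vary the lowest fundamental over 100–150 Hz between trials and each sweep's level by ±3 dB, making fixed pitch and loudness cues unreliable.
4. Practice at 128 semitones/s until 16 of 20 answers are right, to establish understanding. Failing that, try 256, and stop if that also fails.
5. Test doubling rates from 2 to 128, with ten trials per rate and direction, then adjust the range. Thresholds scatter widely around 30 semitones/s.
6. Fit a Weibull curve per direction. Gaussian priors of 50 ± 10% for the floor and 0 ± 30% for lapses are serviceable.
7. Read both thresholds at d′ = 0.77 and enter their mean logarithm in the regression.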